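Does a normal response imply normal machinery? Bacterial sensor kinases suggest otherwise. A mutation can remove much of the enzyme's activity while leaving enough to operate a downstream reporter fully. Only a more direct measurement shows that the altered residue matters.

The receptor US28 offers another example. Cells can signal vigorously even when it is too scarce to see on a blot, probably because small amounts almost fill the pathway's capacity. Both readouts flatten while the underlying quantity still has far to rise.

Exercise.

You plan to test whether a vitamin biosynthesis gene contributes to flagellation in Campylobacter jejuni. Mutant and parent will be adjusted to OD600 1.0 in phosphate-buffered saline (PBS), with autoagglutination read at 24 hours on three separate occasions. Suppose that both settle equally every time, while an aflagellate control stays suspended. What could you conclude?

Solution. The inference would rest on an unchanged outcome in a single setting. Where that outcome has levelled off, very different capacities yield the same number. Here flagellation takes the place of kinase activity or receptor supply, and settling takes the place of signal. Complete loss of flagella would be unlikely, but a large partial loss would remain possible. Calling the gene dispensable would be premature.

PBS and plain Mueller-Hinton broth can both miss an agglutination defect that appears when the broth contains 0.002% Tween-20. Repeat in that medium, using triplicate glass tubes and three independent clones, and compare the percentage fall in top-layer OD600 at 24 hours. Because the recipe rests on little evidence, count flagella by electron microscopy whichever way it comes out, and report every medium tried.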